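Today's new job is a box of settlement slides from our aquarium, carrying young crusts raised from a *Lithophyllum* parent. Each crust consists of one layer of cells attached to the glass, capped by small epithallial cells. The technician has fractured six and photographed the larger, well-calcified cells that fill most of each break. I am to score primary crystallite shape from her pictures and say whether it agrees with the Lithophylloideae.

I will score the large cells she has already photographed, at the walls where neighbouring filaments meet. Choosing the most plentiful tissue causes trouble in thick crusts, because there it is perithallus, whose crystallites can look granular even when the alga makes rhomboidal plates. These crusts have no perithallus. The cells on the glass are the primary hypothallus, so the obvious choice is right and I can proceed normally.

1. I will match each close-up to its overview, so that every score belongs to a known crust and cell.

2. I will pick out the outermost wall layer, where crystallites lie parallel to the cell membrane. The granular lumen lining does not count, and radial secondary rods get their own column. Cross walls within a filament carry too little primary calcification to be useful.

3. I will judge shape from face-on patches, because a plate viewed along its edge can pass for a rod running around the cell.

4. I will measure against the scale bar. Typical plates would be thin, crowded rhomboids around 0.3–0.4 µm across, sometimes several layers deep, but I will record whatever is there.

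5. I will require agreement among several cells in each crust and label the scores "primary hypothallus". All six can then be compared directly.

6. If I find rhomboidal plates together with radial secondary rods, I will report agreement with the Lithophylloideae. Those shapes cannot identify a species, and they may occur in the hypothallus of other clades.

Published schemes rely on epithallial and meristem walls, while evidence for hypothallial scoring is modest and mixed between labs. As a routine check, I will compare the pictures with the same layer in a sequenced reference. I see no reason to refracture these crusts or ask her to photograph a different region.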